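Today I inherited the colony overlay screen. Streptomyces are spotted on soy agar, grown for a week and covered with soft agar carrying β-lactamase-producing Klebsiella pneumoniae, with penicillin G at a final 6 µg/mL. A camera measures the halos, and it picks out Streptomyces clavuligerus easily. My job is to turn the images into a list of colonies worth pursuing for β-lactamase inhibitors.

The camera cannot measure a halo that never forms. Weak producers may leave enough enzyme working to remove this much penicillin, however impressive my control looks. Before rejecting any colony, I will overlay matched cultures at final concentrations of 0, 6 and 60 µg/mL.

Halos that require penicillin go on my list, even those seen only at 60. Halos without it indicate antibiotics. Since 60 is not an established optimum, especially for overlays, I will first try it over uninoculated soy agar and reduce it if the lawn grows unevenly.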